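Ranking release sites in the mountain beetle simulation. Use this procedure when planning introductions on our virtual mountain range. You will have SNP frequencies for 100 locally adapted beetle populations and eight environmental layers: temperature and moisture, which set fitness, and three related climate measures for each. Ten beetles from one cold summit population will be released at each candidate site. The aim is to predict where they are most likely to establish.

A quick ranking from one model containing all eight layers can put the wrong sites first. In complex simulated landscapes, fitting drivers together with correlated proxies weakens prediction, sometimes below that of plain environmental distance.

1. Keep every SNP with minor allele frequency above 1%, since selecting outliers brings no consistent gain.
2. Choose the number of latent factors, K, from a genetic principal component analysis, to account for population structure.
3. Fit eight latent factor mixed models, one per layer. This step matters most, because the accuracy is lost during coefficient estimation.
4. Bind the coefficients into B, with L SNP rows and eight columns, so that all layers contribute to one score.
5. Calculate the geometric genomic offset, dᵀBᵀBd/L. Here d holds the source-to-site environmental differences, scaled like the fitted layers so that the units match.

The benefit holds for about ten founders and equal numbers of proxies per driver, correlated at up to about 0.8. It is unproven for field data or when drivers are absent. For this simulation, choose the sites with the lowest offsets.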